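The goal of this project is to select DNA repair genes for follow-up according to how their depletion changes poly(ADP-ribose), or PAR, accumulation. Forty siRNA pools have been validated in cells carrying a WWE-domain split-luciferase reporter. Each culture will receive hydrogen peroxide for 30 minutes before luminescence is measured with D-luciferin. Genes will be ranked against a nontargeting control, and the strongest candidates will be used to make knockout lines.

The customary challenge of several hundred micromolar peroxide suppresses this reporter's light, which could hide real hits. Expect a useful range of only about 12.5–50 µM. Because that estimate comes from one cell line, first test twofold steps from about 3 to 200 µM, then screen at a dose on the ascending slope.

Repeat the knockdowns in matched, nonbinding R163A WWE reporter cells. For every line and knockdown, divide mean peroxide luminescence by mean vehicle luminescence. Advance genes that alter the sensor response while the mutant stays flat. Classify shared decreases as interference.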